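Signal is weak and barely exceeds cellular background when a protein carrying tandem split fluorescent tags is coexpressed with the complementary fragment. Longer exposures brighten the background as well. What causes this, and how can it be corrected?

The likeliest cause is that too few tags are complemented, usually because the large fragment is scarce or cannot reach them. Longer exposures amplify autofluorescence along with the signal, so the contrast barely improves. Express the large fragment from a strong promoter, try a severalfold excess over the tagged construct, and allow about 48 hours. Make sure that it matches the tag and occupies the same compartment.

The next possibility is high background. Use a low-fluorescence medium, a narrower emission band, and confocal or TIRF imaging. Some large fragments fluoresce faintly alone, in which case their expression should be reduced.

Finally, the target may be scarce, or the array may be crowded or destabilizing. Try the other terminus and spacers of 10 to 15 residues. GFP11 usually repeats well, but mNeonGreen3A arrays can be barely brighter than one tag, probably because the strands stick together. In that case, trim the final Asp-Met-Met from each repeat and screen added terminal aspartates, with or without Tyr at position 12, as arrays beside the original.

To distinguish these causes, image untransfected cells, the large fragment alone, your pair, and an abundant tagged control with the large fragment, all at identical settings. The first two reveal the source of the background. A dim positive control implicates the fragment or optics, while a bright one points to your array or target, whose size and level you can check on a blot.

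If the protein is simply rare, switch to HaloTag with a far-red dye such as JF646, where autofluorescence is much lower, or use immunostaining if fixed cells will do.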